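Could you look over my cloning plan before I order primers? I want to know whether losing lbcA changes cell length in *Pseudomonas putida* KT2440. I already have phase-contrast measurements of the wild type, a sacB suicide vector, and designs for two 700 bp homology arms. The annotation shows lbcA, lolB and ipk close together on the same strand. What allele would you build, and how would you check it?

I would replace lbcA with the aacC1 gentamicin cassette, pointing toward lolB, and leave it there permanently.

Both lolB and ipk are essential. Even an in-frame deletion could remove an internal promoter or destabilize their transcript, leaving you only wild-type survivors on sucrose. The corresponding *P. aeruginosa* gene has resisted in-frame deletion and tolerates this cassette only in the operon's direction. That evidence comes from one strain, so both rescue by the cassette's promoter and transfer to your species are inferences.

1. Include the cassette's own promoter, with no terminator after aacC1.
2. Preserve the lolB ribosome-binding site and start codon, including any overlap with lbcA.
3. Counterselect on sucrose plus gentamicin to eliminate revertants.
4. Confirm by PCR that the vector and every intact lbcA copy are gone, since single crossovers also resist gentamicin.
5. Compare lolB and ipk transcript levels with wild type.

Altered lolB expression could itself affect cell shape, so attribute a length change to lbcA only if lbcA alone, supplied in trans, reverses it.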